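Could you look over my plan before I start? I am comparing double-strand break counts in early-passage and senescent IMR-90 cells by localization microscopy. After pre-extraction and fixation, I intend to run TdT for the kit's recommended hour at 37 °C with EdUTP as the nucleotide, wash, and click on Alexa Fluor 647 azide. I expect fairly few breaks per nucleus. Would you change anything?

Keep your planned reaction. Ends risk staying dark when TdT must add a bulky dye-dUTP, probably because natural dNTPs outcompete it. That situation calls for excess dye nucleotide and about 12 hours of incubation. Your EdUTP is small, and the fluorophore is attached after the enzyme has finished, so TdT never handles a bulky substrate.

Tail for the recommended hour, wash, click and image both groups identically. Include the usual no-TdT and induced-break controls, and check overlap with Ku, since other 3′ ends can label. Then compare background-subtracted clusters per nucleus.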